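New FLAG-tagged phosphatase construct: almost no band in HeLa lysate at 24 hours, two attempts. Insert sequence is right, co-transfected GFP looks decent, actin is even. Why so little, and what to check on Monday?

With GFP and actin fine, my first suspect is the construct around the insert. Sequence the whole plasmid and check the promoter, Kozak sequence, start codon and FLAG frame, including any stop before a C-terminal tag.

On Monday, blot a known FLAG protein alongside your samples to test detection. Include cells lysed directly in hot SDS buffer, since your phosphatase may be lost in the pellet.

If those check out, the protein is probably unstable or toxic. Transfect again, harvest at 12 and 24 hours, and give one well 10 µM MG132 for the last four hours. Rescue suggests degradation, so move the tag or co-express its binding partner. If a catalytically dead mutant expresses much better, activity is the problem, and I'd use an inducible promoter.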